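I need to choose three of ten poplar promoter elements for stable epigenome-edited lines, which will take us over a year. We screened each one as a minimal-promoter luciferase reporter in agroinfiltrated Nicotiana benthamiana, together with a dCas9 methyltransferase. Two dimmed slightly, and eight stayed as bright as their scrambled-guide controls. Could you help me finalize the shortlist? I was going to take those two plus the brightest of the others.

Agroinfiltrated reporters can behave as though the leaf has already methylated them, so your eight negatives could hide your best candidate. Before choosing, rescreen with the demethylase dCas9-TET1, using central and end guides singly. Within leaves, divide active TET1's targeting/scrambled ratio by dead TET1's. Shortlist elements that depart consistently from one across plants, where lower means methylation supports activity and higher means it represses. Support for host methylation is thin, so confirm editing by bisulfite sequencing before discarding anything. For saturated elements, test added methylation in budding yeast, although a negative there cannot exclude a plant response.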